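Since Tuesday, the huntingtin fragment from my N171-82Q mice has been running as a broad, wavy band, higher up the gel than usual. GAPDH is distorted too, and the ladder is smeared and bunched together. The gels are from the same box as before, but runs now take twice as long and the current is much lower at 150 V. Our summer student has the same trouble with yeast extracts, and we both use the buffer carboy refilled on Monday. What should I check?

Monday's running buffer is almost certainly the cause. It is shared by both of you, the timing fits, and a distorted ladder points away from your samples. Low current at the same voltage means low conductivity, so check these possibilities in order:

1. The buffer may be too dilute, for example because 1x was mistaken for concentrate or a 10x stock was diluted twentyfold. Ask which bottle and volumes were used.
2. It may be the wrong buffer. Tris-glycine on Bis-Tris gels gives slow, distorted runs, and transfer buffer is another easy mix-up. Match the stock label to the gel box.
3. A homemade batch may have a missing or misweighed ingredient. If the concentrate was also new, remake that too. Missing SDS would smear bands, but would not alone explain such a large current drop.

The quickest test is also the fix. Make a fresh litre without using the carboy, ideally from commercial concentrate. For Tris-glycine gels, use 3.03 g Tris base, 14.4 g glycine and 1 g SDS, without adjusting the pH. For Bis-Tris gels, use 50 mL of 20x MES or MOPS SDS buffer plus 950 mL water. Fill both chambers and run ladder and a previously good sample at 150 V. The starting current should tell you within a minute whether things are back to normal.

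If they are, empty and rinse the carboy, refill it, and warn its other users. If the current stays low, check that the tape is off the cassette and the inner chamber is not leaking, then swap the electrode assembly, lid and power supply one at a time.

Your remaining lysates should be fine, but rerun everything since Tuesday, as the upward shift cannot be read as a change in huntingtin. Write the recipe and normal starting current on the carboy so the next bad batch is caught early.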